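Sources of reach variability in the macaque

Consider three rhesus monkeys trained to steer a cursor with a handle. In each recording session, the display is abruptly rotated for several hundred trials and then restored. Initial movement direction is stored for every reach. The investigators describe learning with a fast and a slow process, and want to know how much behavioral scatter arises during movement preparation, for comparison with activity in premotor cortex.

The analysis should allow preparatory noise to vary during learning. In humans, the fast process appears to become noisier as its state, x_f, grows. Forcing constant variances then credits too much to execution and too little to planning, with hardly any change in the fitted mean. The evidence is modest and comes from healthy adults, so it must be checked in each animal.

Fit three models by Kalman-filter likelihood, each with slow planning variance s²:

| Model | Fast planning variance | Execution variance |
|---|---|---|
| Constant | s² | σ² |
| State-scaled | s² + κ²x_f² | σ² |
| Error-scaled | s² | σ² + λ²(previous error)² |

During filtering, substitute the squared predicted fast state plus its variance for x_f².

Compare AIC, but give more weight to the residuals' time course. Subtract each session's noise-free trajectory, calculate lag-one autocovariance in moving windows of about 21 trials, and average over sessions. Treat simulated sessions identically. A planning fluctuation survives into the next reach, so state scaling raises early autocovariance. An execution fluctuation elicits an opposing correction, so error scaling lowers it. If state scaling matches, compare neural variability with planning variance trial by trial.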